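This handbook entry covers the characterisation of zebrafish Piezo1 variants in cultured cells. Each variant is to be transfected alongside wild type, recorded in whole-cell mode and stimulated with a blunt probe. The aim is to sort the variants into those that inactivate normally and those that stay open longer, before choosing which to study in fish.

A poke-evoked decay arises as channels close while the indented cell relaxes. Fading force probably explains why poking can miss defects in mouse PIEZO1 wedge deletions, so zebrafish variants need checking.

1. Record every variant by pressure clamp, because sustained suction can expose hidden defects.
2. Compare both assays on wild type, a normal-looking variant and a known slow mutant, because results differ between labs.
3. Score time constant and current remaining at one shared time, since scoring alone could cause disagreement.
4. Once the slow control is detected, classify variants as normal only when pressure-clamp decay and availability match wild type.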